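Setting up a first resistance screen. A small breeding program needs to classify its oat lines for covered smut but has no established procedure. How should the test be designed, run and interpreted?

Inoculate untreated seed and compare smut incidence with known checks.

1. Collect local smutted panicles and confirm spore germination on water agar.
2. Dehull the seed and dust it with spores. For larger numbers, vacuum infiltrate hulled seed in a spore suspension.
3. Sow three randomized replicates of about 40 seeds per line, with susceptible, resistant and uninoculated checks.
4. Germinate at about 20 °C in moderately dry soil, since infection happens before emergence.
5. After full heading, count plants with any smutted panicle, including late tillers.

As working classes, call up to 10% resistant, 11 to 30% intermediate and anything higher susceptible. Repeat the test if the susceptible check falls below about 50%. Retest resistant lines for a second season with other spore collections, because escapes are common and races differ.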